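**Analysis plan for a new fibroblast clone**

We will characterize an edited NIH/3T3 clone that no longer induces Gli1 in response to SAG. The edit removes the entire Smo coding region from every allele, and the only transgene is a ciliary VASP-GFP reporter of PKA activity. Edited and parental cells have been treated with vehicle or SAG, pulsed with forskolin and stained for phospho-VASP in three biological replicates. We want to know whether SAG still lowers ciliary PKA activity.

A SMO protein that cannot drive transcription can still suppress ciliary phospho-VASP, as W622A/R632A/R633A does. That requires a mutant protein to be present, and this clone makes no SMO. We therefore keep the ordinary prediction that SAG will lower the signal in parental cells and leave it high in the clone.

We will divide background-corrected phospho-VASP by background-corrected GFP and compare replicate means between treatments. Experience with this reporter varies among laboratories, so we will confirm the parental decrease before interpreting the clone.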